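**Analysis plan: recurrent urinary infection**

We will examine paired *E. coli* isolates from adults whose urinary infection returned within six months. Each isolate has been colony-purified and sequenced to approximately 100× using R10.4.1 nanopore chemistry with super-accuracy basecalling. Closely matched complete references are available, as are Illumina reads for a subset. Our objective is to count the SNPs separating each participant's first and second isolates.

In such reads, true SNPs can be labelled heterozygous by Clair3 and silently removed by `--haploid_precise`. Rechecking its output misses sites lost from all carriers, while retaining every heterozygous call increases error overall. We will therefore map reads, merge separately filtered Clair3 and BCFtools candidates, and recount every site in every isolate, recording N unless both strands clearly agree. Uniquely mapped repeats at normal depth will remain. Because this merging is unbenchmarked, we will validate against the Illumina subset, and polished assemblies will provide a check on borderline pairs.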